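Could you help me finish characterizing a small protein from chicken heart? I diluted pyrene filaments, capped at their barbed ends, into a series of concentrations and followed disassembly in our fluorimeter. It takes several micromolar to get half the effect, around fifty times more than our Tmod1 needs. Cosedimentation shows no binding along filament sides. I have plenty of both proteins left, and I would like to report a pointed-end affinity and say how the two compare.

The usual approach is to call the disassembly midpoint an affinity once side binding is excluded, but that number describes only protection against subunit loss. A capper can block addition at a hundredth of that concentration or less, so yours could match or beat Tmod1 against growth.

1. Measure elongation first, because it could reverse your conclusion. Incubate your protein with seeds made of 0.8 µM F-actin and 8 nM capping protein. Add 2 µM monomeric actin (8% pyrene-labeled) in polymerization buffer and fit the initial slope.

2. Start at a few nanomolar and continue into the micromolar range until you bracket the midpoint. Your present doses might all be saturating.

3. Collect matching disassembly curves. Polymerize 10 µM actin (20% labeled) with 0.1 µM capping protein, incubate with your protein, and dilute below the pointed-end critical concentration of about 0.6 µM. Fit single exponentials.

4. Put Tmod1 through both assays. Divide rates by each assay's control without test protein, and fit r = 1 − A·c/(K + c), where r is relative rate, c is concentration, A is maximal fractional inhibition, and K is the midpoint.

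5. Check other explanations. Tens of nanomolar protein cannot sequester much of 2 µM actin, but test monomer binding by sedimentation velocity and confirm unchanged barbed-end growth by single-filament microscopy. Look for nucleation at high doses, since new barbed ends could hide inhibition.

6. If cooperation interests you, repeat the disassembly series with fixed, partly inhibitory Tmod1. A lower midpoint suggests cooperative binding, while extra protection alone suggests coexistence. Other isoforms may differ.

7. Report an apparent dissociation constant for elongation and a half-maximal inhibitory concentration for disassembly. If only the first is low, describe a potent growth blocker that protects weakly against loss.

This gap is known from one protein family in vitro, so your protein may be weak in both assays. Establishing true affinity requires direct binding measurements.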